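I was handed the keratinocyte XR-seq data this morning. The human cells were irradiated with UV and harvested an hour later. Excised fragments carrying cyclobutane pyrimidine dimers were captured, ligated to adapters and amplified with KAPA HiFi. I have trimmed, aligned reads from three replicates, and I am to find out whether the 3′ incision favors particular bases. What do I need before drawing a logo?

A fragment can enter this library without ever receiving a 3′ adapter. KAPA HiFi can extend a primer annealed to insert bases resembling the adapter's start, and the trimmer then deletes those bases. The read aligns perfectly but stops three or more nucleotides early, so my logo would show the deleted bases as a downstream preference.

So I need the genomic flanks first. For reads of about 22–30 nucleotides, I'll fetch the three reference bases past each 3′ end, respecting strand. At each length, I'll divide the fraction matching the adapter's first three bases by the product of their background frequencies. An excess strongest in short reads would suggest mispriming, though I can't prove it for any one read.

If I see that, I'll drop matching reads at every length, since truncated and genuine lengths overlap. I can't extend them, because their real ends are unknown. My background sites need the same exclusion, or I'll create a false depletion. Then I can draw the logo, distrusting anything still resembling the adapter.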